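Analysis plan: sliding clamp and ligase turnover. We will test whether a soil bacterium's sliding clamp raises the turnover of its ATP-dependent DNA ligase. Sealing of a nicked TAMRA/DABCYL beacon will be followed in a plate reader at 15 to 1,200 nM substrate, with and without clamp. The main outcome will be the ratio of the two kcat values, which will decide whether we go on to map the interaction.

The fitting range will be settled before any ratio is calculated. Beacon traces can lag from roughly 300 nM upward, giving falling rates even where a gel shows no inhibition. Including such points lowers kcat and Km, and the errors need not cancel between conditions.

Both conditions will first be run at 100, 225, 300, 600 and 1,200 nM, with readings every 5 seconds, beside enzyme-free nicked and sealed standards. Rates will equal the initial fluorescence slope divided by the sealed-minus-nicked calibration slope, taken where the standards are linear.

Linear standards with no lag or downturn will permit the full series. Otherwise, we will measure early product from quencher-free substrate by urea gel, as fraction ligated × substrate concentration. Inhibition will be considered only if gel rates also fall. If they hold, only concentrations below the affected ones will enter v = Vmax[S]/(Km + [S]), with kcat = Vmax/[E].

Since a shortened series may still underestimate turnover, its ratio will be called apparent. If either Km approaches the cutoff, we will first try gel time courses for the clamp comparison.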